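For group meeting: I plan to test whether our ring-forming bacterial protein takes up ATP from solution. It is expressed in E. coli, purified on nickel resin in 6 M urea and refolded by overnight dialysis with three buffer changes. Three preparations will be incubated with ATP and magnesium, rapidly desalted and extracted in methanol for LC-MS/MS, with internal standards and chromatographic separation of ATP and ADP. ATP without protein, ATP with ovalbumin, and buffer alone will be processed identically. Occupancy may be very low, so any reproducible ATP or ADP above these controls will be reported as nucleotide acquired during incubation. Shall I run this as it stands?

Free ATP leaking through the desalting column is covered by the sample without protein, and nonspecific carriage is reasonably covered by ovalbumin. Internal standards address ion suppression, while chromatography prevents ATP that fragments in the source from being counted as ADP. None of these controls, however, contains the test protein, so none reveals nucleotide that it brought into the incubation.

That matters if anything survives purification. The protein was made in cytoplasm containing millimolar ATP. Urea, column washing and dialysis should remove most of it, but 6 M urea does not unfold every protein, and a stable ring could shelter nucleotide between its subunits. Dialysis removes only what dissociates, and nothing stated demonstrates complete unfolding.

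A small retained fraction would be harmless if the expected signal approached one nucleotide per subunit. Here, any excess counts, and LC-MS/MS can detect very low occupancy. Inherited ATP or ADP could recur in all three preparations and exceed every listed control, looking exactly like uptake. Such carryover is far from certain, but it is plausible enough to undermine the proposed claim.

The experiment should therefore be amended before it runs. Process an equal aliquot of each preparation with magnesium but no added ATP, to measure the starting load. Also use ATP labelled with carbon-13 or nitrogen-15 in the adenosine portion for the incubation, with a mass distinct from the internal standards, so that exchange is visible even without a net gain. Report only labelled ATP or ADP above the controls as acquired from solution.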